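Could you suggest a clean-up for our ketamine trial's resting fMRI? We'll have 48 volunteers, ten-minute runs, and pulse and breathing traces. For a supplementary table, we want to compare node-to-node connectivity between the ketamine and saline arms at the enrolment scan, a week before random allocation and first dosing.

A contrast resting on one processing route can look firmer than it is, because its error bars omit the routes not taken. A faintly expressed gene's link to cancer survival, for instance, can shift when the same patients' expression is quantified another way. During ketamine infusion, physiological regression can give mostly connectivity increases, while removing independent noise components gives mostly decreases, probably because the drug adds artefacts to one side of the comparison.

That requires the drug to be acting. Your scans precede both dosing and allocation, so leftover noise can differ between arms only by chance. Regress out motion, tissue signals and your physiological recordings identically in everyone, Fisher-transform the correlations, and make your table.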